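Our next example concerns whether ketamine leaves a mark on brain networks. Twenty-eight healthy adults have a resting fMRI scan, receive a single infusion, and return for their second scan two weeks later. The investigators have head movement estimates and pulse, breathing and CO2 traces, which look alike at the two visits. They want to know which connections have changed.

Ordinarily we regress out motion, tissue signals and physiology, which can leave structured artefacts behind. That matters when a drug adds artefacts to one scan. During ketamine infusion, apparent increases can become mostly decreases after independent component denoising, so you would compare pipelines and check regressor count with phase-randomised copies.

But look at the timing. After two weeks, the drug has cleared, and physiology and movement match baseline. That source of imbalance is absent. Go ahead with the usual regression at both visits, and test paired Fisher z differences with false discovery rate correction.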